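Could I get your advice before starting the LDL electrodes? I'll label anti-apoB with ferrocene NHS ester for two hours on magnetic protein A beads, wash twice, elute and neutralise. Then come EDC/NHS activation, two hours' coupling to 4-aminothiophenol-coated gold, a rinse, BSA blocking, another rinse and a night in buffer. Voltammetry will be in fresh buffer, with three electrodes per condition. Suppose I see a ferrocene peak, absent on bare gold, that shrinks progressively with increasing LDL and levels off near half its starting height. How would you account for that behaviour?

A peak that is absent on bare gold tells you that the preparation introduced something electroactive, but it doesn't by itself show that the label is anchored. If the result were misleading, I would first look for free ferrocene carried over from labelling and gradually washing away. Here it would have to survive two bead washes, two electrode rinses and an overnight soak, and then reach roughly micromolar levels in fresh buffer to give an appreciable diffusing signal. A small electrode holds only picomoles to tens of picomoles even as a full monolayer, which would give around nanomolar levels in a few millilitres. That explanation doesn't hold up.

The other thing bare gold cannot reveal is signal loss with time or scanning, since oxidised ferrocene can degrade, and successive LDL additions would make that look like a dose response. However, the overnight soak should remove most loosely held antibody, and degradation would have to consume half the label in a few brief scans and then stop. Continuing decay would more naturally head towards zero, so saturation fits your plateau better. An electrode taken through the same sequence in LDL-free buffer would measure any drift.

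I would attribute the behaviour to LDL binding to the immobilised, ferrocene-labelled antibody. LDL is an insulating particle roughly 20 nm across, and once captured it restricts the movement of nearby labels and their access to the counterions needed for oxidation, so the peak falls as coverage rises. The response levels off when the accessible sites are filled or the particles crowd one another. About half the current remains because some labels sit away from bound LDL, or on antibodies that random coupling has left unable to bind. Your plan is reasonable as it stands, and the falling part of the curve is the range to use for calibration.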